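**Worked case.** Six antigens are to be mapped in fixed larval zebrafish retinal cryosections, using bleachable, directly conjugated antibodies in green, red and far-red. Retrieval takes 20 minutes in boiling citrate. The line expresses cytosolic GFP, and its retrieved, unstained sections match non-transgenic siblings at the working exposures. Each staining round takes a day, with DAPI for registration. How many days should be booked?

The schedule depends on reusing a channel that a reporter once occupied. Signals often outlast treatment expected to destroy them, much as spiders kept for years in strong ethanol can still yield readable RNA. In retina, rod YFP and DsRed can inexplicably survive both boiling and borohydride, so apparent green staining of YFP rods may be wholly reporter. Findings differ among laboratories, which is why each line needs checking before its channel is given to a target.

That error requires fluorescence to remain after retrieval. This GFP line is already at non-transgenic background under the very conditions to be used, so the check is satisfied and all three channels are available. Book two days, stain three antigens on each, and put the weaker targets in the first round.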